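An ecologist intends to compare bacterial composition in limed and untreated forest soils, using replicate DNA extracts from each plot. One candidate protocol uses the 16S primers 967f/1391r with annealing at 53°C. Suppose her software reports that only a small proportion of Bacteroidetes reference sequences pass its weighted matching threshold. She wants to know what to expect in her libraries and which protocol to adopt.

Should she expect too few Bacteroidetes reads?

No. Under these conditions their share of reads is greater than their share by qPCR. The software counts acceptable database matches, whereas libraries reflect amplification relative to the rest of the community. Bacteroidetes possibly amplify more efficiently than the bacteria around them.

What should she calculate and measure?

She should add plain mismatch counts, which identify different gaps and might forecast her reads better. She should then sequence identical replicated extracts with each candidate, including 341f/785r, and assay them by qPCR for total bacteria, leading groups and predicted omissions. For every group, she calculates read share minus (group copies ÷ total bacterial copies). Values of either sign count when they exceed replicate variation.

How should she act on the answer?

An important discrepancy calls for analyzing a known mock mixture by both techniques and replacing the primers that fail to recover it. She should make 341f/785r her provisional choice, given its better coverage, richness and qPCR agreement in forest soil, and confirm it on agreement, richness at a common depth and organelle reads.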